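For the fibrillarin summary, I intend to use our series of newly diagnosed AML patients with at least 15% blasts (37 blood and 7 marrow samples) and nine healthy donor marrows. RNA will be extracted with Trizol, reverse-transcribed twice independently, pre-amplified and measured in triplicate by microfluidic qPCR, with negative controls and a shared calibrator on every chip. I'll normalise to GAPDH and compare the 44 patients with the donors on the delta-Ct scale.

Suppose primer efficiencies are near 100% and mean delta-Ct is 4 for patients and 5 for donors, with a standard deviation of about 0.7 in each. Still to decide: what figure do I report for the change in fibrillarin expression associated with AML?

Most of your patient cells come from blood and all your donor cells come from marrow, so consider what a blast experiences on leaving its niche. It loses stromal contact, meets more oxygen and tends to cycle less. It remains the same leukaemic clone, though, with the growth programme that sustains ribosome production. Any slowing should lower fibrillarin somewhat, as should dilution with resting blood lymphocytes. To create your result, circulation would instead have to double fibrillarin relative to GAPDH. A modest understatement is more plausible, and comparing your seven patient marrows with the donors and the 37 bloods would expose a large tissue effect.

The cell then waits in a tube, cooling and consuming glucose until Trizol stops everything. Stress transcripts can respond within minutes, but fibrillarin and GAPDH messages generally turn over across hours. With ordinary prompt processing, their ratio should still reflect the cell as collected. A full cycle of bias would probably require substantially different delays between groups, which nothing here suggests.

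Your delta-delta-Ct is 4 minus 5, or −1, which means twofold at your efficiencies. The standard error is 0.7 × √(1/44 + 1/9), about 0.26 cycles, giving a 95% interval of roughly 0.5 to 1.5 cycles.

Report approximately twofold higher GAPDH-normalised fibrillarin mRNA in AML samples than in healthy marrow (geometric mean ratio 2.0, 95% interval about 1.4 to 2.9). State that the patient samples comprised 37 bloods and seven marrows, and give the marrow-only estimate alongside.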